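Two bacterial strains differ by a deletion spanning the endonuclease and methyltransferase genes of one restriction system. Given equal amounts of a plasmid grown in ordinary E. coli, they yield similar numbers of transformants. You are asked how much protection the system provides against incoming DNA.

1. Do these counts demonstrate weak restriction?

No. Methyltransferase loss can derepress a methylation-dependent nuclease, substituting one strong barrier for another.

2. Which comparison measures restriction?

Disable only the endonuclease. Using unprotected plasmid, divide this mutant's transformants per microgram by the wild type's.

3. How would you expose a substitute barrier?

Transform the original deletion strain with plasmid from itself, the wild type and E. coli. Such a barrier favours its own plasmid. Restoring the methyltransferase should improve transformation only with the methylated preparations, compared with an empty-vector control.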